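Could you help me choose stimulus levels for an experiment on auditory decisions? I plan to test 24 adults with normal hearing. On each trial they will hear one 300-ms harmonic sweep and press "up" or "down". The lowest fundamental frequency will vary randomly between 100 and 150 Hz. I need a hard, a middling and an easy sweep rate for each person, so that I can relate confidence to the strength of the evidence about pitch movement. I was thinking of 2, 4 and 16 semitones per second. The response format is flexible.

Adults who label a shallow sweep respond partly to its overall height. As the base goes from 100 to 150 Hz, expect accuracy to climb for rises and drop for falls by around 40 percentage points. Randomizing the base makes height useless as a clue, but people go on using it. The effect fades above roughly 8 semitones per second, so your two harder conditions would contain a bias that your easy one mostly lacks. That would muddle your scale of evidence strength.

Changing the question will help more than adjusting the rates.

1. Play a reference followed by two sweeps, one matching it and one reversed, and ask which of the two differs. Balance the reference direction and the position of the odd sweep.
2. Give all three exactly the same frequency range, so that overall height cannot favor either answer. Make each last 300 ms, with 300-ms gaps.
3. Draw a new base from 100 to 150 Hz between trials, never within one.
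4. Vary each sweep's level by up to 3 dB either way. Save those levels, since an unusually loud or quiet sweep may draw choices.
5. Calibrate each person with doubling rates. You could start with 1, 2, 4, 8, 16 and 32 semitones per second, extending the series if it fails to span near-chance to near-perfect performance. The span in semitones is the rate multiplied by 0.3.
6. Fit a psychometric curve and take the rate at d′ = 0.77 as threshold. Labelling gives similar thresholds at that level.
7. Pool the shallow trials and plot accuracy against base for each direction. Expect a change of about five points or less.

Run the confidence experiment with this odd-one-out task, starting with half, twice and four times each person's threshold, and adjust those three rates against the fitted curve.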